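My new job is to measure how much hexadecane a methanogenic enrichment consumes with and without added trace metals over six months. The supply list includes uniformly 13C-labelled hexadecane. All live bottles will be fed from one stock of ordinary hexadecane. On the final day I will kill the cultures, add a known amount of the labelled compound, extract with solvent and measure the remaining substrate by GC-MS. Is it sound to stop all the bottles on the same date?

Seeing 13C-hexadecane on the list makes me pause. When methanogenic cultures have to grow on it, they can start many weeks behind those on ordinary hexadecane, and one stopping date can then catch the two at different stages.

But my labelled compound goes in after the cells are dead, as an internal standard. Every living culture gets the same substrate, so the label cannot affect growth. Consumption over a fixed period is also exactly what I want to compare. The plan is sound, and I will stop all the bottles together at six months.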